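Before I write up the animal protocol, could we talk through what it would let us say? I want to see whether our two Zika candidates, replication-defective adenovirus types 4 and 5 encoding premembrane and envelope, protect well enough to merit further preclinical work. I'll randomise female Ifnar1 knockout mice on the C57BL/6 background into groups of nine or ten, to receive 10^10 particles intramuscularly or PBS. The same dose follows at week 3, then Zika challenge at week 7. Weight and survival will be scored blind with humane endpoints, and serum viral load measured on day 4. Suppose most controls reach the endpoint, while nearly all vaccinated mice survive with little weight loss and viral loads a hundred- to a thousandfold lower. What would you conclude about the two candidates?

Let's begin with what the controls tell us. If most reach the endpoint, the challenge was severe enough to test protection. Survival, weight and a two- to three-log fall in viral load then all point the same way, in randomised groups scored blind.

We should ask whether missing type I interferon signalling distorts the vaccine response. It can alter T-cell priming and antibody quality, and it may let the vectors express antigen for longer, so the bias could run either way. But these mice still make effective antibody and T-cell responses, and both arms share the defect. To overturn our decision, the knockout would have to create essentially all the protection, which is implausible for vectors that are also immunogenic in normal animals. It limits how we extrapolate dose and potency, while giving us a demanding challenge model.

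Could adenovirus alone protect, given that our comparator is PBS? Nonspecific stimulation would have to persist four weeks after the boost and suppress viraemia a hundredfold or more without type I interferon signalling. That is unlikely. An irrelevant-insert group would formally establish antigen specificity, but this decision doesn't depend on it.

We also need to consider the ceiling. With nearly everyone surviving in groups of nine or ten, we can readily separate vaccine from PBS, but substantial differences between the vaccines could stay hidden.

So we'd conclude that both candidates protect strongly against disease and death and reduce day 4 viraemia in this model, and that both merit further preclinical work. We wouldn't claim that they are equivalent, that they prevent infection altogether, or that they protect a fetus. I'd write a pre-challenge bleed for neutralising antibody into the protocol, then follow with lower doses to separate the candidates, immunogenicity in normal mice, and studies of durability, pregnancy and pre-existing vector immunity.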